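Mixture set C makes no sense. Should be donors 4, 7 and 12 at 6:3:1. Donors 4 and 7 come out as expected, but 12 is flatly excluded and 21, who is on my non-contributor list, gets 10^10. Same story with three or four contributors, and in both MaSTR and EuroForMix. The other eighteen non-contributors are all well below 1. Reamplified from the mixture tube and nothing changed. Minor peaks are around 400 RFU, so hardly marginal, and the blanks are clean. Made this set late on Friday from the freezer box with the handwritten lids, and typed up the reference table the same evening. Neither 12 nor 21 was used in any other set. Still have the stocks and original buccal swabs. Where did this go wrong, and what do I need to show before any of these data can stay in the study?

Most likely you picked up tube 21 instead of 12, or transposed their profiles in the reference table. Mislabelled stocks come third. An LR of 10^10 in both programs with good peaks means the profile listed as 21 is almost certainly there.

Photograph the lids and preserve the current table, then work in this order:

1. Compare both table entries with the original reference electropherograms. If they are transposed, correct them and rerun the calculations.
2. Re-extract both buccal swabs separately and type them alongside both stocks. If the stocks match the opposite swabs, they were mislabelled.
3. If swabs, stocks and table all agree, the wrong tube went into the mixture. Remake it from verified, requantified stocks with a witness.

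To keep the data, you need each donor's identity traced to a swab independently of the LRs, a documented cause and correction checked by a colleague, and an audit of the other table entries and anything else made that Friday. Rerun any non-contributor tests that used a wrong entry.

A table error leaves set C usable once corrected. If 21 went in, you can redesignate it as 4, 7 and 21 if your protocol allows, but recalculate the ratio from that stock's concentration. If the cause stays unproven, exclude the set, record why and remake it.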